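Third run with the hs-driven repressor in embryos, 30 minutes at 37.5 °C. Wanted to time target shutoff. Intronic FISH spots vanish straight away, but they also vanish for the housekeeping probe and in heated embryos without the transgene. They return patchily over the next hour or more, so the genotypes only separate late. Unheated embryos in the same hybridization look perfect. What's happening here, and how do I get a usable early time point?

This is almost certainly the heat shock response itself. Thirty minutes at 37.5 °C shuts down most Pol II transcription, and intronic probes report that immediately. The patchy return probably reflects nuclei recovering at different rates. Your controls rule out the transgene and the hybridization, so the early repression is simply hidden until transcription recovers.

Use a milder pulse. Try 30 minutes at 35 °C, which can still induce hsp70 while letting transcription resume sooner and more evenly. That setting is for larval salivary glands and may not carry over to embryos, so also try 3, 5 and 10 minutes at 36.5 °C. Put dechorionated embryos on mesh directly in prewarmed buffer, then transfer straight into 25 °C buffer. Fix at 0, 10, 20, 30 and 45 minutes, with heated nontransgenic embryos alongside. Choose the mildest pulse that still gives good repressor staining. If all of them erase the spots, try shorter pulses at 34 to 35 °C, using two transgene copies if needed.

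Your first usable time point is when the target is back in heated controls and the housekeeping spots are back in both genotypes. Probe both genes together and score target spots only in housekeeping-positive nuclei. Match stages tightly and exclude mitotic domains, since mitosis also removes spots. Probes near the 5′ end will report recovery soonest.

If the target is already off by then, you have an upper limit on shutoff time. For anything finer, you will need to avoid heat, ideally with a light-controlled repressor and a live MS2 reporter.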